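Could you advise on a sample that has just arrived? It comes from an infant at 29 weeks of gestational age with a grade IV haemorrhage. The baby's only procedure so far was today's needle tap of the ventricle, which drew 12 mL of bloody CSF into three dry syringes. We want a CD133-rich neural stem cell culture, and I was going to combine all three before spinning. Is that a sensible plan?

Undiluted haemorrhagic CSF tends to give cultures much richer in CD133 cells than fluid recovered after the ventricles have been irrigated. That matters during endoscopic lavage, when the initial draw should be cultured apart from the washes. Your three syringes came from one tap with nothing infused, so they all hold undiluted CSF. Combine them as planned, centrifuge promptly at 370 × g for 10 minutes, and plate on Matrigel in neural stem cell medium. Replace the medium after 24–48 hours and measure CD133 at passage 3.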